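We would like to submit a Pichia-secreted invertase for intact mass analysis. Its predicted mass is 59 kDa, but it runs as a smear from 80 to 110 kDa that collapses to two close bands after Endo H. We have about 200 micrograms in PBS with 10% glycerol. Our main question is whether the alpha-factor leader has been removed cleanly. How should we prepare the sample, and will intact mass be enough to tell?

Intact mass should be enough, provided you deglycosylate fully. Keep half your sample in reserve and digest about 50 µg with PNGase F overnight at 37 °C, after exchanging into 50 mM ammonium bicarbonate, heating with 10 mM DTT and cooling. Leave out the kit's SDS and NP-40, which spoil electrospray. If the protein precipitates or a gel shows incomplete digestion, use an MS-compatible surfactant such as RapiGest, or Endo H on native protein at pH 5.5.

Remove salt and residual glycerol on a C4 tip or the facility's online trap. Typically, 10 to 20 µg at 0.5 to 1 mg/mL is plenty. Send the full precursor sequence and name the enzyme, since PNGase F adds 1 Da per occupied site and Endo H leaves 203 Da.

Compare the result with the exact calculated mature mass. If your construct has Glu-Ala repeats, incomplete trimming adds 200 or 400 Da, which is easily confused with those Endo H remnants and is why I prefer PNGase F. A retained pro region adds roughly 7 kDa, so your close doublet more likely reflects residual glycan or a small difference at either end. Steps of 162 Da suggest O-mannosylation.

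If the spectrum is ambiguous, blot both bands onto PVDF for six Edman cycles each, or request peptide mapping with a semi-specific search.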